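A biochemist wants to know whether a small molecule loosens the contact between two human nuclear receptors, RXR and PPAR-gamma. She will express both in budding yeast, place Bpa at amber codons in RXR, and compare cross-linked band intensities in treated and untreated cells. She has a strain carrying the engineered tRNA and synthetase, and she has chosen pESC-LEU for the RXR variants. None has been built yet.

The choice of pESC-LEU is the detail that matters, because its marker region includes the gene for tRNA3-Leu.

Question 1. How could this affect an assay of human proteins?

Answer. Yeast still does the translating, and this gene is reported to sharply reduce Bpa insertion at amber codons. If the untreated band is barely visible, she has little room to measure a decrease caused by the compound.

Question 2. What should she build first?

Answer. She should build a corrected parent vector. The gene starts 463 nucleotides before the LEU2 coding sequence, and dropping its HpaI–SfoI segment inactivates it. After ruling out other sites for these enzymes, she digests, purifies the blunt-ended backbone, and recircularizes it. Once sequencing and growth without leucine confirm the product, she makes every RXR variant from it.

Question 3. Could she just switch to a low-copy LEU2 plasmid?

Answer. That plasmid might contain the same gene, so she must examine its sequence. Interference at low copy number is plausible but untested. If the gene is present, she can compare one variant with and without the deletion. If it is absent, no repair is needed.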